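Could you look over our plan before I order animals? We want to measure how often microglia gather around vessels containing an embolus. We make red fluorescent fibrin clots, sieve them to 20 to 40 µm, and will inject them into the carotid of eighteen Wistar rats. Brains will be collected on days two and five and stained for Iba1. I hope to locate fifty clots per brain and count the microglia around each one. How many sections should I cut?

Change the collection times before deciding on sections. In rats, small fibrin clots can be undetectable in both vessels and parenchyma within a day, even though they can persist for days in mice. Cutting the entire brain on day two might give you no clots to count around.

Start with a pilot, collecting immediately after injection and at 1, 3, 6 and 24 hours. These times are a starting guess, since rat evidence is limited and preparations may differ. The first group shows whether your clots arrive and their dye survives staining.

Include a small, known number of green polystyrene beads, and exclude rats with few or none in the brain. Count both particles in the same sections. Divide each time's clot-to-bead ratio by the initial ratio to estimate the fraction remaining, remembering that fragments can inflate it. Choose your collection time and section count from those results.

For responses to an embolus that stays for five days, use beads in a separate group. Beads cause occlusion and leakage themselves, so avoid scoring clots that lie beside them.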